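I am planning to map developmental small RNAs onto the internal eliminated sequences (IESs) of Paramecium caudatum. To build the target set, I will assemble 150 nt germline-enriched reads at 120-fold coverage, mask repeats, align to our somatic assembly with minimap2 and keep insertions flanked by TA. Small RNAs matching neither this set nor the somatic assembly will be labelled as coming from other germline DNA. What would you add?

Add a completeness check before assigning that label. In P. tetraurelia, a similar workflow using BLAT misses around 5% of IESs, including close pairs with as little as one retained base between them. Your species and aligner may lose them too.

Align the genomic reads to your somatic assembly and collect positions with more than about 12 alignment ends, a tenth of your depth. Exclude scaffold tips and abnormally deep regions. Check TA frequency afterwards, and extract the positions without an insertion call.

Walk a few dozen through your workflow, together with simulated pairs and comparable lone IESs. Pairs could be joined into one insertion and rejected, or disappear during assembly or masking.

If you see joining and rejection, try cutting those insertions into two TA-bounded pieces, each at least 26 bp, whose removal reproduces the somatic sequence exactly. Keep the rule only after test pairs return, lone controls stay whole and spanning reads confirm real examples. Try local reassembly where contigs lack the site.

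Meanwhile, report read-only sites as candidates and label unmatched small RNAs as unassigned.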